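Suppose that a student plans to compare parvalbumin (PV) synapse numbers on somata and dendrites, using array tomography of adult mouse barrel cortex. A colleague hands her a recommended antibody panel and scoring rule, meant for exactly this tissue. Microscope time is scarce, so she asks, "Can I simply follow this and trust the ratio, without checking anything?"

She can adopt it, but she must check it. The advice is to count PV boutons carrying GAD, VGAT and synapsin through at least two serial sections, with GABA-A receptor α1 immediately adjacent on one. Why not demand gephyrin? Because here that loses a fifth to a third of somatic synapses, against roughly a tenth on dendrites, dragging the ratio down. But α1 is not proven complete or fairer. So have her choose about 100 PV/VGAT contacts per compartment, with both postsynaptic channels hidden, then tally what each marker misses and report that beside her ratio.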